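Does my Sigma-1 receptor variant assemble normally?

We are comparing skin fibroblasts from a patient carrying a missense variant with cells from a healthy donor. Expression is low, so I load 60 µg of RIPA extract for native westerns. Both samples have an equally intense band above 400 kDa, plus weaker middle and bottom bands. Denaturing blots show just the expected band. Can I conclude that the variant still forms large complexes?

You cannot conclude that yet, because the matching bands may contain no receptor. Native blots loaded with this much RIPA extract can show strong background at the top despite a spotless denaturing blot. Shared background would make patient and donor look alike even if their receptors differed.

Obtain a receptor knockout, ideally in fibroblasts, and run all three extracts together at around 25 and 60 µg. A top band that survives knockout should be excluded. It will probably also fade with less protein, though fading by itself is inconclusive.

Next, incubate donor cells with 2 µM BD-1047 for three hours before lysis. Signal should leave the bottom band and accumulate in the middle. If both bands are also absent from the knockout, compare patient and donor using middle/(middle + bottom), calculated within each lane.

This behaviour is documented only narrowly, so your fibroblasts need their own controls. Without them, mark the top as probably non-specific and keep the assignments provisional. Any difference you find concerns assemblies that withstand extraction, which may differ from those in living cells.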